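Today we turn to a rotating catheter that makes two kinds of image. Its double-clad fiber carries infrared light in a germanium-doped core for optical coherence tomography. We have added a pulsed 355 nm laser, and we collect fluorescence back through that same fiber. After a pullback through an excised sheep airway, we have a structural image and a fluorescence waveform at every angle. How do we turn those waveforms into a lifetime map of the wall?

First, recognize that the fiber fluoresces too, in the same colors as the airway, so no filter will separate them. You might picture it glowing from end to end. But launch the ultraviolet into the inner cladding, and the glow comes mostly from the entrance. The likely explanation is that core light is soon absorbed, while cladding light hardly overlaps the tiny core.

Now think about timing. The entrance flash reaches your detector early. The airway's signal requires a trip down the catheter and back, which takes about 16 ns for 1.6 m. That can be long enough for the flash to die away.

So use about that length, and open a time gate in the dip between the pulses. Keep five to seven lifetimes, remove the baseline, and take the centroid. Subtract the instrument's centroid, calibrated with a known dye, and you have your lifetime. Leave in a flash worth a tenth of the signal, and you lose roughly 1.6 ns.

Experience is limited to one instrument, so check that your catheter gives a flat gated trace in saline.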